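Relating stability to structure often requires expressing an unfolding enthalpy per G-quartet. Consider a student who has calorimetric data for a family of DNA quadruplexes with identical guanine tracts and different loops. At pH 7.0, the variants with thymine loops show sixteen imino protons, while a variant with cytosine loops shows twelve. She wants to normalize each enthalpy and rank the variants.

The divisor must be established first, because dividing by three instead of four inflates the result by a third. Loop cytosines can form a pair that stacks on a terminal quartet. Near neutrality, its alternation between protonated and unprotonated forms may make that quartet's four iminos undetectable although the quartet remains intact. Low temperature is an unreliable remedy, as the loop may never reach slow exchange.

Fold the variant once, as for calorimetry, and acquire 25 °C spectra at approximately pH 4.5, 5.0, 5.8, 6.5, 7.2, 8.3 and 9.4. Annealing again would redistribute the conformers. Select the spectrum with the most complete imino intensity, which will probably lie below pH 6. Alkaline points are only supporting evidence, because exchange with water also removes signals.

The divisor is one conformer's integrated Hoogsteen imino area, expressed in single-proton units, divided by four. Verify it with cyclic H1–H8 NOEs.

How widely this behavior occurs is unknown, and loop changes can truly alter a fold. Apply the acidic count to neutral calorimetry only if the aromatic fingerprint and conformer proportions are preserved.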